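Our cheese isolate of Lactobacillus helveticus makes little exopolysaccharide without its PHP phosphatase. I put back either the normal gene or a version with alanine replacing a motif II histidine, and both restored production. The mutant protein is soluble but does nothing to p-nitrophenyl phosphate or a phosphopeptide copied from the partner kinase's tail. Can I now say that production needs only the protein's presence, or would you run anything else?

Your tail peptide lacks the folded kinase surface that the phosphatase normally meets. A mutant missing a metal-binding histidine can ignore peptides and p-nitrophenyl phosphate yet look like wild type on the kinase in an endpoint assay. Your rescue could therefore still be catalytic. Little is known about how such mutants behave in cells, so I would test this directly.

Purify the autophosphorylated kinase domain from E. coli, and make an additional phosphatase mutant with alanine at the motif III catalytic arginine. Set up 50 µl reactions with 5 µg each of kinase and phosphatase, plus 1 mM manganese chloride. Use pH 8, since even wild type may barely work at pH 7. Include wild-type, EDTA, and phosphatase-free tubes.

After two hours at 37°C, blot for phosphotyrosine and total kinase. A mutant qualifies as inactive only if their ratio stays at the phosphatase-free level.

Then complement with a qualifying mutant, confirming its expression and folding. If production stays low, catalysis is probably required. If production recovers and the kinase remains hyperphosphorylated, your claim has support.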